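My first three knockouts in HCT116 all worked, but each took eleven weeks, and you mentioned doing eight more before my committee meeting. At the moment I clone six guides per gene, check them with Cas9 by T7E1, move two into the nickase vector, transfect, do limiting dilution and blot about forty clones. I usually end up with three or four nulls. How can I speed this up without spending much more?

Drop the nickase and the separate T7E1 round, and run the genes in two overlapping batches of four. Expect six or seven weeks per batch.

Clone three guides per gene into a Cas9-puromycin vector such as PX459, targeting early shared exons. Transfect separately, then select from 24 hours for two days at about 1 µg/ml, with an untransfected control. Sanger sequence the pools, analyse with ICE or TIDE, and dilute the two with the most frameshifts.

Genotype about twelve clones per guide from duplicate 96-well plates, and expand and blot only those with every allele frameshifted. Keep nulls from both guides to control for off-target effects. If a gene needs nickase specificity, screen pairs directly with the nickase, since a nuclease check can reject guides that pair well.

Test your primers while cloning. If time gets tight, pools with over 80% protein loss can provide preliminary committee data.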